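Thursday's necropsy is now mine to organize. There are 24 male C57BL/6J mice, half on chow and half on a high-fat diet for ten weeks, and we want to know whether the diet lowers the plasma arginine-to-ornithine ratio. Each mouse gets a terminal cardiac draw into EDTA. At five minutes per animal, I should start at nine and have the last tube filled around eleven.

If I spin everything at eleven, my first tube will have waited two hours. Even on ice, and even from a clean puncture, its arginine could drop under 20 µM while ornithine passes 150 µM, most likely because arginase keeps working. Losing four fifths of the arginine would swamp a diet effect of perhaps one fifth. How often this happens is unknown, though holding half of a split sample would test it here. I will recruit a colleague to centrifuge every tube as I hand it over and quick-freeze its plasma straight away.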